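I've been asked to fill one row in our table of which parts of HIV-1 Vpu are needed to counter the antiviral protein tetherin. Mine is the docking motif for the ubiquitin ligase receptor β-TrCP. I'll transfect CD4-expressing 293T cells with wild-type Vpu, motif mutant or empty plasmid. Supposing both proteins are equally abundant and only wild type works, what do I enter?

The table asks about parts of Vpu, and a well-expressed mutant answers that directly. Trouble starts when someone turns a motif requirement into a ligase requirement, even with a blocking β-TrCP fragment as backup, since that targets the same site. Labs differ over the ligase, and such a claim would need checking in their own cells. My entry holds whichever partner uses the motif, and equal abundance excludes a simple shortage of protein. I'll run the three transfections and, given that outcome, enter "requires an intact motif."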